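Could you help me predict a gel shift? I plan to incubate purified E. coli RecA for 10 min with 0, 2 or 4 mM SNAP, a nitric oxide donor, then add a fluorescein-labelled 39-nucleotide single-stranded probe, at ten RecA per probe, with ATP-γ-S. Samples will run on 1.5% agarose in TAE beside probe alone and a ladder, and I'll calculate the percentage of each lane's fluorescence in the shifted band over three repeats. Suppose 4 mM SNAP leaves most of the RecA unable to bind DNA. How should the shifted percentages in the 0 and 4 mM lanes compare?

The first thing to work out is whether you have spare RecA, because a large excess could keep the probe shifted even after most of the protein was inactivated. Each RecA covers about three nucleotides, so your 39-mer holds about 13. At ten per probe, you have enough to coat roughly three quarters of the DNA, even with fully active protein. There is therefore no reserve to hide the loss. If SNAP leaves 20% active, you have two working monomers per probe, enough to coat about 15% of the DNA.

Could those survivors spread thinly and still shift most of the probes? That would require one or two monomers to stay bound throughout the run. RecA binds cooperatively and needs a cluster of several monomers to form a stable filament, so you should mainly get some well-coated probes and many free ones. Shorter filaments could shift somewhat more probe than the coverage figure suggests, but the lower active concentration also makes nucleation harder. Neither should erase the difference.

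I also considered whether the untreated complexes would fall apart during electrophoresis, leaving little shift in either lane. ATP-γ-S is hydrolysed very slowly and makes the filaments long-lived, so with the usual magnesium in the binding reaction and a short run, much of the complex should survive. Ten to thirteen RecA monomers add roughly 400 to 500 kDa to a probe of about 13 kDa, which agarose will separate readily.

You should see a clearly lower shifted percentage at 4 mM SNAP, with a corresponding gain in free probe. As rough estimates, I'd expect 50 to 80% shifted without SNAP, depending on how active your preparation is, and about 20% or less at 4 mM if a fifth or less of the RecA still works. The 2 mM lane will probably fall between them. Your design should show the loss of binding as planned.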